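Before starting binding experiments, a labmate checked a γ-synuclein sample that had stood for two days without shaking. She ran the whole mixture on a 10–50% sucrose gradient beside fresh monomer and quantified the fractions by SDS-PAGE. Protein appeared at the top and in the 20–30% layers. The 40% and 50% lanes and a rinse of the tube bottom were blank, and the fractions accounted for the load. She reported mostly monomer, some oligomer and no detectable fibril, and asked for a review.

Look first at the dense layers and the tube bottom, because they decide whether one gradient is enough. Hers are empty and the loaded protein is accounted for, so her reading stands.

A whole-reaction gradient becomes ambiguous when protein reaches 40–50% sucrose. Both fibrils and dense oligomers can collect there. In that case, one first pellets and quantifies fibrils in plain buffer at 100,000g for 30 minutes, then runs the supernatant on the gradient. Her sample has no dense material to divide, so the extra spin would add nothing useful.

She can finish the calculation in the usual way. Multiply each fraction's concentration by its volume and add the amounts. The monomer percentage is 100 times the amount in the zone marked by fresh monomer, divided by that total. The remainder, in the 20–30% layers, is oligomer. Fibrils are correctly described as undetected.

The report should mention that very small or unstable oligomers may run with monomer. With that ordinary qualification, she can proceed to her binding experiments.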